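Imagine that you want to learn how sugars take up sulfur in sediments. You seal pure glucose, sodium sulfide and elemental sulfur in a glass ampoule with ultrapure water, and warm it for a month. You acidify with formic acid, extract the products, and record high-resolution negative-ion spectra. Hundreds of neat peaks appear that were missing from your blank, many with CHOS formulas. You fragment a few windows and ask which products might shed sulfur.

Spectra like these arise because a sugar can break apart, condense and add sulfur in many ways. Several products end up at one nominal mass, the instrument isolates them together, and their fragments appear in a single spectrum.

Now, had this come from real mud, I would distrust those CHOS labels. Natural mixtures can contain phosphorus, chlorine and fluorine compounds, and ions less than a peak width apart look like one. We would have to search the raw mass differences for losses of those elements before letting any formula exclude fragments.

But think about what went into the ampoule. Your organic products had only carbon, hydrogen, oxygen and sulfur to draw on, with sodium as a counterion. However tangled the reactions become, they cannot create another element.

So proceed in the ordinary way. Calibrate, assign formulas while allowing for sodium adducts, and keep fragments whose atoms fit within a precursor. Then tabulate the sulfur-containing losses. Remember that a formula can cover several isomers, and that a fragment may have several possible parents.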